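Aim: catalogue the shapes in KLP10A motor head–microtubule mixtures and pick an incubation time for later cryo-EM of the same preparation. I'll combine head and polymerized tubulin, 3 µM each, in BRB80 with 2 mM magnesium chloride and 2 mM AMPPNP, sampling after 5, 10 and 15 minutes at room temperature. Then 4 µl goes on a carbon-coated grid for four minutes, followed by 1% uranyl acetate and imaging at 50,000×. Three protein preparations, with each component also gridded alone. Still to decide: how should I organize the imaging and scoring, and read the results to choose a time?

AMPPNP holds kinesin-13 heads in an ATP-like state bound to curved tubulin, so rings and spirals may accumulate that would be fleeting or absent with ATP. That would matter for a claim about normal turnover. Here, the cryo-EM sample will contain the same AMPPNP, so those trapped assemblies are exactly what I need to catalogue, and the nucleotide can stay.

I'll code the grids, survey at low magnification for even stain, and collect roughly 20–30 fields per grid at 50,000×, using preset positions across several squares. Scoring categories will be bare microtubules, decorated microtubules, microtubules wrapped in rings or spirals, free rings, curled protofilaments and aggregates. I'll record the fraction of microtubule length in each state, free particles per field, and ring diameters. Tubulin-only grids will show background curls and breakage, while head-only grids will show motor aggregates. Each preparation gets its own summary, giving three replicates per time.

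Adsorption time stays fixed, and I'll log it because the mixture can keep reacting during those four minutes.

The best time is the earliest that gives plentiful, regular, well-separated examples of the target assembly in all three preparations. For helical reconstruction, that means long, straight, evenly wrapped microtubules. If wrapping increases while the tubes stay intact, I'll go later; if fragments and clumps take over, earlier. If all three times look alike, I'll start cryo-EM screening with 5 minutes.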